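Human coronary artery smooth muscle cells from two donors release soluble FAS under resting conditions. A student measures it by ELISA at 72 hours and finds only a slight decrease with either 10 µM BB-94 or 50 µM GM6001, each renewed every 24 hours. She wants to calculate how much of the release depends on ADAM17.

Accumulated FAS is the sum of ADAM17-dependent and independent release. It follows that the observed fractional decrease equals the dependent share multiplied by the fraction of that share blocked. Her decrease equals the share only if blockade is complete. Even on her schedule, these compounds can leave ADAM17-dependent constitutive shedding mostly intact, so her result sets no upper limit.

She needs a loss of enzyme that she can verify. She should stably express two independent ADAM17 shRNAs and confirm depletion by immunoblot on either side of a 72-hour collection. Using FAS per cell, 1 − (knockdown ÷ non-targeting control) then estimates the dependent share, although residual enzyme can make it an underestimate. Both donors and at least three biological replicates are needed.

A decrease with both shRNAs outweighs the drug result, without proving that ADAM17 cuts FAS itself. Overexpressed TIMP-3 should then suppress release while TIMP-1 and TIMP-2 do not, with caspase-3 assays checking for cell death.

The mismatch is unexplained and thinly documented, so she should retest both compounds alongside.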